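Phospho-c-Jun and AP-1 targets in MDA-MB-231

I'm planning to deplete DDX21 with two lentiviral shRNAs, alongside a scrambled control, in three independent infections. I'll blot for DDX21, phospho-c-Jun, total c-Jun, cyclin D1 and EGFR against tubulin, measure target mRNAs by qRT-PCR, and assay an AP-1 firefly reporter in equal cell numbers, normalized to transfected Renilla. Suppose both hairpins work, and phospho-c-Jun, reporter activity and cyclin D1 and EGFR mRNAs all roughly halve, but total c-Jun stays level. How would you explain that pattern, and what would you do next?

Agreement between two hairpins argues against off-target effects, and halved phospho-c-Jun with steady total protein points to altered phosphorylation. Because DDX21 is nucleolar, could general nucleolar damage explain this? That stress usually activates JNK, which would raise phospho-c-Jun. A broad biosynthetic decline should also lower Renilla and short-lived c-Jun, yet your reporter falls relative to Renilla and c-Jun holds steady, making this explanation unlikely.

The best reading is that DDX21 supports c-Jun phosphorylation and thereby AP-1 transcription, including cyclin D1 and EGFR expression. Next, rescue with shRNA-resistant wild-type and helicase-dead DDX21, blot for phospho-JNK, test DDX21–c-Jun association by co-immunoprecipitation, and measure c-Jun occupancy at both promoters by ChIP.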